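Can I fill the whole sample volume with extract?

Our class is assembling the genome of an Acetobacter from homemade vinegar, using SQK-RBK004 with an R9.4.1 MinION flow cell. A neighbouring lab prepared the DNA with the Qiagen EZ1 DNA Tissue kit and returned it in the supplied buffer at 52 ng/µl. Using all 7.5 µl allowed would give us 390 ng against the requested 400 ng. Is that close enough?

Use much less: mix 2 µl of extract with 5.5 µl of nuclease-free water. Larger volumes of EZ1 buffer are said to inhibit the rapid preparation, and sodium azide may be responsible, so chasing 400 ng could cost you reads. Missing the mass target is the smaller risk. Your 104 ng is a little below the roughly 125 ng that can close a chromosome, so it is worth trying without purification, though success is not assured. The inhibition remains unconfirmed, and your class could check it by barcoding several volumes alongside a bead-cleaned portion.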